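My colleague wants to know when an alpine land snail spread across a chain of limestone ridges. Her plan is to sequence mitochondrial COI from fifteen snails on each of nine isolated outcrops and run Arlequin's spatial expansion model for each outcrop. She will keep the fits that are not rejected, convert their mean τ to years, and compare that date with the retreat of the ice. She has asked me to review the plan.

Averaging τ over accepted fits is routine, but acceptance does not show that the model describes the whole mismatch distribution. In strongly structured grey mouse lemur populations with two nonzero peaks, it passes while reproducing one. τ follows each site's dominant peak, giving dates severalfold apart. That knowledge comes from one lemur locus, so she must look to see whether it applies to snails.

She should draw fitted and observed curves together for each polymorphic outcrop and for all outcrops pooled, seeking a peak that the pooled fit skips and that also occurs within outcrops. If there is one, she should drop the mean, report both peaks, and say which each τ follows. Before interpreting τ, she should simulate two successive expansions timed from those peaks and compare the curves by eye.

Is that sure to reveal the snail's history? No. She can rely on the plots to show what the fit leaves out, but a matching simulation only makes two expansions plausible and leaves secondary contact between old lineages open. I recommend approving the plan with the plots added.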